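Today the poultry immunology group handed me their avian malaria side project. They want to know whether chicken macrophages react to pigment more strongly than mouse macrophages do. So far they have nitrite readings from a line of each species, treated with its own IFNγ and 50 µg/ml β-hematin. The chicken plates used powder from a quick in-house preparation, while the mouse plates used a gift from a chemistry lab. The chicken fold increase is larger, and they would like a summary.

Species and powder changed together, so I can't credit the birds yet. Hasty synthesis tends to make clumped nanocrystals. In a mouse line, those lift IFNγ-driven nitrite around threefold, compared with twofold for an equal weight of parasite-sized crystals. That could masquerade as a species difference, though I don't know whether chicken cells share the preference.

I need scanning electron micrographs of both powders, since infrared won't reveal size. My standard is uniform 0.8–1.0 µm crystals, backed by Cu Kα (031) and (131) peaks around 0.3° wide after considering instrument broadening. If neither qualifies, I'll request a batch made with stirring, dropwise acid and still annealing at 70°C.

Both lines will then get the same verified material at 5, 25 and 50 µg/ml, with and without IFNγ, beside the quick preparation. I'll express 24-hour nitrite relative to each line's IFNγ-only wells.

I also need natural pigment at matched heme doses. On limited evidence, it can beat acid-precipitated powder of unknown size, so I won't call their readings overestimates of the real response.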